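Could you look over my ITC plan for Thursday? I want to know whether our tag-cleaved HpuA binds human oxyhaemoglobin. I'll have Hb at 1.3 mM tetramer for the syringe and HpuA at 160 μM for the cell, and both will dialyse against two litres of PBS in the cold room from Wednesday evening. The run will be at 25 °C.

Add 1 mM β-mercaptoethanol to those two litres, and dialyse both proteins in it. At these concentrations, human Hb and one version of HpuA can stop interacting after overnight dialysis without reductant, even in the cold, so your construct could look falsely inactive. Nobody knows which protein fails, so protect both. The additive is backed by experience, though not by a documented comparison. Subtract an Hb-into-dialysate run, since tetramer dissociation gives its own heat signal. If an unprotected pair ever gives a flat trace, repeat with fresh, protected samples of both before interpreting it.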